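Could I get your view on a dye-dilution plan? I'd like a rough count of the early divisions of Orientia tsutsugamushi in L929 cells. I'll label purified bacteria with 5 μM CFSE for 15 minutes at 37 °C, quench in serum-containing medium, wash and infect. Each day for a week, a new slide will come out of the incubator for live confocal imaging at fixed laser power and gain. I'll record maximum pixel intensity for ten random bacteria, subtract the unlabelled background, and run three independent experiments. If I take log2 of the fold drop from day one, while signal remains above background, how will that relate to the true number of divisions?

I start with what the brightest pixel reports, which is the amount of fluorescein in a focal volume comparable to the width of a bacterium. CFSE attaches covalently to proteins, so each round of growth and division should roughly halve it. Without growth, I would expect a fairly steady signal after the initial loss of loose dye.

Could fading or leakage imitate division? To add one false generation, it would have to remove half the signal after day one. Unreacted dye and short-lived labelled proteins should mostly be gone before that baseline, and using a new slide each day avoids cumulative bleaching. Orientia also escapes into the near-neutral cytosol within hours, so acid quenching should not cause a progressive decline. Some protein turnover will remain, but even an illustrative 10% daily loss adds only about 0.15 apparent divisions per day, against roughly one or two real ones once growth is under way. That matters little for a rough count, although I wouldn't interpret slight dimming during the initial lag as division.

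I also wonder which bacteria get picked. As dividing organisms fade, any that remain bright because they are dead or not growing become overrepresented, and noise props up the maximum pixel value. This should be modest while most bacteria are clearly visible, but it will flatten the curve near background. Five divisions leave only about 3% of the starting signal, so the useful window may close before the week does, even if a few bright stragglers remain.

I would therefore expect log2 of the fold drop to approximate the true number of divisions since day one, probably to within about a generation over the first few rounds. A fourfold drop means about two divisions and an eightfold drop about three. For early divisions with signal clearly above background, the plan should work.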